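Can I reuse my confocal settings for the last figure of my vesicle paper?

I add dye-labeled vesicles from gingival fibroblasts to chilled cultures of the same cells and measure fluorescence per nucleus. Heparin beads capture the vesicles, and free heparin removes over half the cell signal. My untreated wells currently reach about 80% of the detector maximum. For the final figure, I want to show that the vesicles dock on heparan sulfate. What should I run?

Reset your gain on a heparinase-digested pilot, aiming for linearity from about 0.1 to 5 times control. Removing heparan sulfate (HS) from either fibroblasts or their vesicles can increase attachment around 2- to 2.5-fold, which would saturate your images. HS can be a barrier despite your heparin results, because heparin is more heavily sulfated and less selective.

Treat cells with heparinases I and III (1.2 and 0.6 milliunits/mL, one hour, 37°C). In another arm, treat vesicles at half strength overnight at room temperature, repurify by size exclusion, and match counts, checking that size and brightness hold steady. Include mocks, chondroitinase ABC, and a known HS-dependent ligand. Verify removal by staining cells and running an ELISA on vesicles.

Bind for an hour at 4°C and keep one threshold per experiment. Report exp(mean(ln(treated/mock))) over independent pairs, with a t-test of the log ratios against zero. Your docking claim gains support if binding drops, whereas an increase points to obstruction.

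Labs disagree on the direction, so check your own cells before writing the legend.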